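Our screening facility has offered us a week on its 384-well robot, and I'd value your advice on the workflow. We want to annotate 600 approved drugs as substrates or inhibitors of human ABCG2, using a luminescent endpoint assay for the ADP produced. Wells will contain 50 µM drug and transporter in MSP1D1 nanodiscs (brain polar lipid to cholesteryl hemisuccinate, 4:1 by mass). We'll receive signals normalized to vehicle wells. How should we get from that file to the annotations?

Have the software label dim wells "reduced ATPase," and reserve time to classify them afterward. Topotecan shows why. ABCG2 transports it, and 50 µM stimulates hydrolysis in liposomes, but the same concentration suppresses hydrolysis in your disc formulation. Detecting ADP by light does nothing to remove that effect. How many library drugs share it is uncertain.

**Before the robot week,** run a pilot on two separate reconstitutions. Include vehicle, Ko143, 50 µM estrone-3-sulfate (E1S) and a topotecan titration that includes 50 µM. A strong Ko143 decrease is real inhibition, and no response means the preparation needs attention. Should Ko143 inhibit and both substrates stimulate, retain the discs as a first screen with transport confirmation, as other substrates may differ. Should topotecan give a reduced or unchanged signal, base your classifications on liposomes. Budget for that outcome.

**To follow up rate-lowering drugs,** first exclude interference with the detection reagents. Reconstitute the transporter in brain polar lipid and cholesterol (4:1 by mass), with a 100-fold mass excess of lipid over protein. Test each drug at 50 µM against vehicle, at 37 °C with 2 mM ATP and 10 mM MgCl₂, making sure your kit tolerates that much ATP. These conditions are usable, and others may do as well.

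Above all, give the liposomes their own vehicle wells. Their basal rate is far lower, so even stimulated liposomes can produce less ADP than suppressed discs.

**To establish transport,** quantify the drug itself inside liposomes incubated with and without ATP. Displacing a probe substrate is easier to automate but doesn't show that the drug crosses. Include a positive control of 50 µM E1S plus tritiated tracer, at 30 °C with 2 mM ATP and 5 mM MgCl₂. Other drugs need their own validation, and missing uptake alone leaves transport possible.

Annotate drugs with ATP-dependent uptake as substrates, and release no inhibitor annotation based solely on a dim nanodisc well.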